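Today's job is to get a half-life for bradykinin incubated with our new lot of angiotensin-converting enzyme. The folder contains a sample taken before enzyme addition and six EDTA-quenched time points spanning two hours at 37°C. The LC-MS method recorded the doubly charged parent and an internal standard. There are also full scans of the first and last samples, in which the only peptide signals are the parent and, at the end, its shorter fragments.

Bradykinin has no methionine, cysteine or tryptophan, and the final scan contains no heavier full-length species. With an easily oxidized peptide, I would need to add the oxygen-bearing forms to the parent to avoid counting them as cleaved. Here there is nothing to add, so the recorded ion is enough.

I'll divide each parent area by its internal standard area and normalize to time zero. If the decline is first order, I'll fit exp(−kt) and report ln(2)/k as the half-life, along with the enzyme concentration.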